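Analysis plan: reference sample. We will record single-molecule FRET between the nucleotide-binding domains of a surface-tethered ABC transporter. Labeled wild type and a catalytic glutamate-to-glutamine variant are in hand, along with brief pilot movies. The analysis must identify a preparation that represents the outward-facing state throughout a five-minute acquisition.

We will compare the variant and vanadate-trapped wild type against untrapped wild type. Closed structures establish only abundance: the mutation can give closures lasting tens of minutes, as in TmrAB, or add nothing, as in MRP1. Vanadate can leave most molecules open.

For each preparation, we will report closed occupancy and dwell time from long, low-power recordings, correcting for irreversible bleaching with 1/τ_closed = 1/τ_observed − k_bleach. Acceptance requires enough closed molecules, dwells clearly exceeding the control's, and τ_closed above about 430 seconds, which keeps half closed for five minutes. Otherwise, we will use closed segments only.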